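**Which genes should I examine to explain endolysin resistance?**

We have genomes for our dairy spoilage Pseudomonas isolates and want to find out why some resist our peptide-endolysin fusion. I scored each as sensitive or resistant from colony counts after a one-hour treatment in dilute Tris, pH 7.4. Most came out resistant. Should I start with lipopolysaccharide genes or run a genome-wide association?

Check your labels first, or you may map genes for survival in one buffer. Cells untouched by a fusion in Tris at pH 7.4 can die with different buffering, slightly higher pH or longer contact. Whether yours will is uncertain, as supporting data are limited.

Retest the isolates in a two-by-two layout, 20 mM Tris versus HEPES and pH 7.4 versus 8.0. Plate neutralized aliquots at 0, 1, 3, 6 and 12 hours, scoring log10(control CFU/treated CFU) against matched, surviving mock treatments. Run your association on those condition-specific scores, reserving "no detectable killing" for isolates unaffected throughout.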